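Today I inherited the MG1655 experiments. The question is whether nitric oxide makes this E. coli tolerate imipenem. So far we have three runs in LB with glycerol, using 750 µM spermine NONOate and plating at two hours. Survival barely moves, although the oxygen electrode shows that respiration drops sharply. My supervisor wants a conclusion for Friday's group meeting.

The electrode tells me the oxidases are inhibited, but the membrane could still be energized. In LB, fermentation or other electron acceptors may maintain enough proton motive force for imipenem to kill. So I will hold the donor at 750 µM and change the medium.

I need exponential cultures grown and treated in LB with glycerol and in M9 with 0.4% glucose, equally dense and aerated. Each gets no addition, donor, imipenem or both. I will also run 50 µM CCCP with and without imipenem as the positive control. Neither donor nor CCCP should kill alone, and imipenem must kill well in both media. Protection is log10 of the surviving fraction with both agents over that with imipenem alone.

At 15 minutes I will read 1 µM DiSC3(5) in buffer with amino acids or glucose, as appropriate, against untreated and depolarized references. A larger fluorescence rise and better survival in M9 would let me report medium-dependent tolerance. If only CCCP protects, I will examine dose, decay and detoxification. I will log growth too, since arrest could contribute.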